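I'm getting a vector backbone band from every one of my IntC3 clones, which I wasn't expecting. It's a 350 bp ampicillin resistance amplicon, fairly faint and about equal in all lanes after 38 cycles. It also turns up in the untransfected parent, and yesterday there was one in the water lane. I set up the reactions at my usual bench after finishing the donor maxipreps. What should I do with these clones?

Keep the clones. A faint, uniform band that also appears in the parent and water is almost certainly PCR contamination, so you don't yet know their backbone status.

The likeliest source is donor from the maxipreps, carried on your pipettes or bench into a shared reagent. Amplicon from earlier gels is next. Some polymerases also contain traces of ampicillin resistance DNA, which 38 cycles can reveal.

Replace the water, master mix and primer dilutions. Wipe surfaces with fresh 10% bleach, leave it for ten minutes and rinse, since ethanol won't destroy DNA. Then set up somewhere plasmid-free, with clean pipettes and filter tips.

First run three water controls and the parent at 38 cycles. If only the parent is positive, extract fresh DNA from it and the clones. If the water is still positive, change polymerase supplier and order new primers to a donor-specific backbone junction.

Once the controls are clean, retest the clones at 30 to 32 cycles with about 50 ng of DNA. Include a genomic control amplicon and parent DNA spiked with single-copy donor (roughly 0.1 pg for a 10 kb plasmid), added last. Real backbone should give a band comparable to that spike. If your design integrates the whole plasmid, correct clones will be positive. That's also likely if your donor carries both attB and attL, since IntC3 tends to insert it whole into an attP pad through attL. Otherwise, retest positives after a few passages to exclude leftover free donor before dropping them.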